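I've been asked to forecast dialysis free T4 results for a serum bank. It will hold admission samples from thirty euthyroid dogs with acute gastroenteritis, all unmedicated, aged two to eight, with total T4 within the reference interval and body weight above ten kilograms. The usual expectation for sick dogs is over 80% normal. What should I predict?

I'd be using a whole-population figure for a restricted group, which overpromises if the restriction removes those most likely to pass. That can happen when dogs are chosen for low total T4. Their rate of normal free T4 lies anywhere from 41% to 97%, and with reports so divided I'd have to check our laboratory's own.

But which dogs does this bank keep? Those with normal total T4, whose free T4 is almost always normal. They are the very animals that hold the overall figure up, so the usual expectation is safe. I'll predict over 80% normal, probably nearly all thirty, and submit the samples in the ordinary way.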